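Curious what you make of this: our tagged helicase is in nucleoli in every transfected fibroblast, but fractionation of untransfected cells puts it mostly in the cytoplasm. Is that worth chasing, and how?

Yes, it's worth a week of checks. My first suspect is the fractionation, because many nuclear proteins leak out during hypotonic or detergent lysis. Alternatively, overexpression or the tag could be driving it into nucleoli, which readily collect basic and RNA-binding proteins.

Compare like with like by staining untransfected cells for the endogenous helicase and fractionating transfected ones. Blot equal cell equivalents, including the insoluble pellet, where nucleoli often get discarded. Use fibrillarin, tubulin and a soluble nuclear marker, since lamins and histones won't reveal leakage, and validate your antibody by knockdown.

If the tagged protein also comes out cytoplasmic, suspect leakage and shorten the lysis with less detergent. If endogenous staining is cytoplasmic, lower the expression and move the tag, or knock it in. Nucleolar signal at endogenous levels would be worth pursuing properly.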